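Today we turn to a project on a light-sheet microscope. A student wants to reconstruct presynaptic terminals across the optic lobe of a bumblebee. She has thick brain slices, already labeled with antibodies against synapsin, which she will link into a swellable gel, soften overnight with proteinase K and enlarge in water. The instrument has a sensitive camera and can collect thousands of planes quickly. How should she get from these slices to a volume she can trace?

Begin with how much dye reaches the microscope. Some is lost as the gel forms, and more during digestion. Then every axis stretches by a factor E, and concentration falls by E cubed. At 3.3, that is about 36-fold. A light sheet limits bleaching, but it faces the same shortage of label as a confocal.

You might think that the protease has ruled out adding more. Yet antibodies can still bind afterward, perhaps to surviving epitopes that are now easier to reach, or, for the secondary, to retained pieces of the first primary.

So she should plan to stain twice. Between digestion and swelling, she washes in PBS, repeats her original primary incubation, washes, and repeats the secondary at 1:250 for two days in the cold. After a final wash, she expands. Allow four extra days or more.

The improvement can be substantial, but it is poorly quantified and may fail with other epitopes or harsher digestion. She should image a singly stained neighboring slice and a primary-free control alongside, and inspect the middle of each.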